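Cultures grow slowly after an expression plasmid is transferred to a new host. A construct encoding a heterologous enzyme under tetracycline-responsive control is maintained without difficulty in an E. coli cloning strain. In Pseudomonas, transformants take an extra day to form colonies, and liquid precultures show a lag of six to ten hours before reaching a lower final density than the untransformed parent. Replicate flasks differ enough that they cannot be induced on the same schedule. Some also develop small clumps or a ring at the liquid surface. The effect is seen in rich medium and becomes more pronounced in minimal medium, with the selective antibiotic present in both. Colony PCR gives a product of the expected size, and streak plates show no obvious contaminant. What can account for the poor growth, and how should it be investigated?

The likeliest cause is unintended expression of a burdensome or toxic enzyme. A Tet cassette that is tight in E. coli can be almost fully on without inducer in P. putida, even at low copy. This varies between constructs and labs, so test yours in your strain. A promoter driving tetR in E. coli may work poorly in Pseudomonas, and some constructs rely on a chromosomal tetR. Stress would explain the clumps and ring, while mutants that lose expression would explain the variable lag and can still pass colony PCR.

Compare fresh transformants carrying the construct, empty vector and a catalytically inactive version, with and without inducer, and check uninduced and induced enzyme levels by assay or western blot.

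- If enzyme is abundant without inducer, try driving tetR from a promoter validated in Pseudomonas, then retest. Healthy growth of the inactive version implicates enzyme activity, while poor growth suggests burden or misfolding, which a weaker ribosome binding site should ease.
- If the empty vector also grows poorly, titrate the antibiotic, since the parent grows without it. If the marker is tetracycline resistance, replace it, because tetracycline also induces the promoter.
- If less antibiotic does not help the empty vector, suspect the backbone and try a lower-copy replicon such as RK2, though that alone may not restore repression.

Meanwhile, start from fresh colonies, minimise passaging and induce at matched density. Sequence the whole plasmid from any culture that suddenly grows well, as it may have lost expression. If repression remains poor, integrate a single copy using mini-Tn7 with a tighter system such as RhaRS/PrhaBAD.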